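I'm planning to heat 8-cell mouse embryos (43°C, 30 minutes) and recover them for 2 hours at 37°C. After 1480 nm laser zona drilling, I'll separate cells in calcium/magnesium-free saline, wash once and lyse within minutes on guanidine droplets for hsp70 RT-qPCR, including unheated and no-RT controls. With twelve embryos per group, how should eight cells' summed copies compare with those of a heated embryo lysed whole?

The PCR responds to any hsp70 template, so I first think about genomic DNA, since the inducible genes lack introns. Eight cells contribute only some tens of gene copies, probably little beside an induced transcript pool. That contribution is also the same whether the embryo is whole or divided, and the no-RT controls will measure it.

Could the laser or dissociation induce hsp70 and inflate the sum? The 1480 nm beam heats water, but the pulses are brief and aimed at the zona. Lysis within minutes leaves little time for new transcripts to rival two hours of accumulation. If handling alone produced the signal, dissociated unheated embryos would be high too, which I would not expect.

I also consider losses. Calcium-free saline loosens cell contacts without releasing RNA, and minutes are too short for much decay. A ruptured blastomere would cost roughly an eighth of the total, so I would sum only complete sets of intact cells.

I expect the eight cells' summed copies to be about equal to those of a heated embryo lysed whole, within embryo-to-embryo variation, with both above unheated controls. Individual blastomeres may differ noticeably while averaging about one eighth of the total.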